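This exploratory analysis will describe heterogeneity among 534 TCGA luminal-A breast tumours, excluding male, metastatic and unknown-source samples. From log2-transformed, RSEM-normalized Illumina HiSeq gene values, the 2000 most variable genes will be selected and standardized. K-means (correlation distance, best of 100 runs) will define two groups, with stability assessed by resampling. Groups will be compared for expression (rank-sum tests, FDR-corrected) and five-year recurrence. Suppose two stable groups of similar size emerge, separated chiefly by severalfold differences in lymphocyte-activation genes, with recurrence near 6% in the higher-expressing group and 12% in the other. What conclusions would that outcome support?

I start with the tissue, whose RNA comes from cancer cells, stroma and infiltrating lymphocytes. Extraction pools these and loses their cellular origin. Since lymphocytes express these genes far more than breast epithelium does, modest differences in infiltration could easily produce severalfold changes. I therefore can't assign the signal to cancer cells, or distinguish more lymphocytes from more active ones.

Next I follow the RNA through library preparation, sequencing and normalization. Could those steps create the split? Degradation loses transcript ends, shallow sequencing misses rare messages, and scaling shifts a sample's genes together. Such effects mostly track length, abundance or GC content. They would have to move one functionally coherent gene set severalfold in half the tumours, which I find unlikely.

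Finally, the values become groups. K-means can stably bisect a gradient, and the expression tests reuse the data that defined the split, so their significance doesn't establish natural classes. Recurrence is independent evidence, although it represents roughly 16 versus 32 events, and fewer with incomplete follow-up.

I would conclude that luminal-A tumours show real immune-related heterogeneity, most likely reflecting lymphocyte infiltration, with higher expression associated with about half the five-year recurrence in this cohort. That supports a candidate prognostic marker, without establishing immune protection or value beyond stage and treatment.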